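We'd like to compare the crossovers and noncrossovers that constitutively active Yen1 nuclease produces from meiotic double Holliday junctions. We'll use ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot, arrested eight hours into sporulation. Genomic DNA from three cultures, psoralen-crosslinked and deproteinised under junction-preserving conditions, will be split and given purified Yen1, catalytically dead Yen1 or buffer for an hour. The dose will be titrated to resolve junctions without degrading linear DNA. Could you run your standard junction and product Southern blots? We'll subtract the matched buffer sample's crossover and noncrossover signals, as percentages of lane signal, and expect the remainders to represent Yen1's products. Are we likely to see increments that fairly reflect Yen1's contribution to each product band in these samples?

I first need to know whether there is enough substrate to raise the bands above what is already there. Without Ndt80, double Holliday junctions accumulate and crossovers stay low, but noncrossovers form largely as usual. The noncrossover increment will therefore be the harder one to see.

At this hotspot after eight hours of arrest, I'd expect interhomolog junctions to hold something like 10% of the signal. If Yen1 resolves most of them in unbiased orientations, that gives about four or five percentage points of each outcome. Crossovers should rise clearly over their low background. Only noncrossovers with the diagnostic marker arrangement enter the scored band, so that increment might be nearer one point, on a background of perhaps two. With roughly 10% measurement error per band, the paired difference is uncertain by about 0.4 points, or 0.2 across three cultures. That should be detectable, though less precise.

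Is buffer the right thing to subtract? Each split starts with the same pre-existing products, and the titration guards against Yen1 destroying them. Resolution moves signal from junctions into linear bands within the lane, so the denominator should be conserved. Intersister junctions return to parental bands and shouldn't inflate either recombinant class.

Could junctions fall apart without cleavage? Psoralen crosslinks restrain branch migration, the preparation preserves junctions, and any remaining spontaneous loss has the same hour to occur in buffer. Dead Yen1 would reveal effects of binding or contaminants shared by the preparations. Deproteinisation removes endogenous resolvases.

Could crosslinks block Yen1, or bulk DNA overwhelm it? Ordinary crosslinking is sparse compared with the short stretch a resolvase needs, and titration accommodates competing DNA. The junction blot will show how much was actually consumed. Cleavage leaves nicks, but nicked duplexes run essentially at their normal size on native product gels, so ligation isn't needed.

I therefore expect measurable increments that fairly represent Yen1's contribution to each scored band, with the noncrossover band reporting its usual marker-defined subset. I'd run the standard blots and subtract the matched buffer values as planned.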